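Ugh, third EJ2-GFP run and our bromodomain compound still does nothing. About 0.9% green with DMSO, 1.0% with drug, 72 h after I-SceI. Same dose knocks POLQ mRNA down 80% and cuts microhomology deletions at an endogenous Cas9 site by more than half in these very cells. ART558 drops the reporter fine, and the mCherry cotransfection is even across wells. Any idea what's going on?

My first bet is that the compound turns cells green without I-SceI, hiding a real drop. BET inhibition can do this in EJ2-GFP cells, though yours may not, and neither ART558 nor mCherry would reveal it. Run DMSO and drug with and without I-SceI, at the same dose for 72 hours.

If background rises appreciably, the result is confounded, and subtraction is only rough because the signals may not add. Remeasure with a pre-cut, non-replicating MMEJ reporter plasmid, pretreating for two hours and reading at 24. Normalize each treatment to a transfection marker and a parallel intact reporter. Plasmids lack native chromatin, so interpret this alongside your Cas9 result.

If background is unchanged, consider timing. ART558 inhibits Pol theta straight away, whereas yours may have to wait for existing protein to decay. Pretreat for 24 and 48 hours, keep the drug on throughout, and check POLQ at the time of cutting. If the Cas9 experiment used the same schedule and plasmid delivery, move this down the list.

Bromodomain inhibitors can also change the expression or accessibility of an integrated cassette. Treat cells that were cut a week earlier and see whether GFP brightness or percent positive rises. If so, score repair at the DNA level.

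Finally, EJ2 mainly reports one deletion using an 8 nt microhomology, and the remaining 20% of POLQ expression could be enough for that. Titrate POLQ siRNA to a similar knockdown. If EJ2 stays flat, it can't detect that degree of depletion.

The quickest way to sort these three out is one run with DMSO, your current schedule, pretreatment, ART558 and the siRNA, splitting each sample between flow and amplicon sequencing across the I-SceI site. A drop only with pretreatment means timing. Fewer microhomology deletions among edited reads, despite unchanged GFP, means the readout is masking the effect, and more total editing would suggest increased cutting. Collect 100,000 cells per sample, and keep the amplicon wide enough to catch deletions.

If the reporter junctions still don't move, I'd stop running EJ2. Your endogenous result is the more direct evidence, so extend it to two more Cas9 sites and test the compound with and without ART558. Little added effect at a saturating ART558 dose would support it acting through Pol theta.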